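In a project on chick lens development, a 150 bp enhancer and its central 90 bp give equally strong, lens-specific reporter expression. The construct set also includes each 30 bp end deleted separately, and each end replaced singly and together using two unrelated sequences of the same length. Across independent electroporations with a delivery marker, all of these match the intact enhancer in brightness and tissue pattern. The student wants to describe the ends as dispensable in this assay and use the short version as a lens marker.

Question 1. When would an active central fragment be poor evidence that the ends are dispensable?

Answer. It would be poor evidence if the ends had only been deleted, especially if expression had weakened or spread. Substitution creates different spacing and junctions, so a core that works alone can still be silent between altered flanks.

Question 2. Does that difficulty affect this student's conclusion?

Answer. It does not. The ends have already been replaced at constant length, singly and together, with two different sequences. Those constructs agree with the deletions and preserve both strength and specificity. The straightforward reading is justified, and no additional flank tests are needed.

Question 3. How should the student proceed?

Answer. She should use the 90 bp construct in its tested vector and orientation, include the usual delivery marker, and identify lens cells by reporter fluorescence. She can report that the native end sequences are dispensable for lens expression in this reporter at the stage examined. That statement should stay tied to the assay, because she has not altered the endogenous locus.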